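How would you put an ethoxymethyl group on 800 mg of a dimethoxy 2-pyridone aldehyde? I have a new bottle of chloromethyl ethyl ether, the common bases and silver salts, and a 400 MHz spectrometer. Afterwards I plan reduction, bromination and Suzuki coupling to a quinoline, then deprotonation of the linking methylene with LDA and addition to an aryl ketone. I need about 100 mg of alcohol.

Your ring offers two points of attachment, and the well-known way of picking one was worked out for a different family of electrophiles. When the mechanism shifts, whatever favoured one site may stop operating, even though the equation looks the same on paper.

Here the temptation is to reach for silver to get the O-ether. But chloromethyl ethers react through something resembling an oxocarbenium ion and give labile products, and probably for those reasons silver carbonate can give you nothing but N-protection. You might not find out even at the lithiation, because that compound develops the normal wine-purple colour and then gives no adduct, presumably because its anion is too stable. You would spend your material adjusting the wrong step.

Leave the silver on the shelf and use diisopropylethylamine in DMF, which gives roughly four parts O-ether to one of N-isomer. Benzene and dichloromethane favour nitrogen. As this is known for very little beyond your type of aldehyde, try 50 mg first, at 0.3 M in dry DMF. Add 2 equivalents of amine, then 3 of chloride, handling it as a volatile carcinogen. After 3 hours at room temperature, work up with water and ethyl acetate and run a column. Take carbon spectra, and keep the fraction with its acetal methylene near 91 ppm.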